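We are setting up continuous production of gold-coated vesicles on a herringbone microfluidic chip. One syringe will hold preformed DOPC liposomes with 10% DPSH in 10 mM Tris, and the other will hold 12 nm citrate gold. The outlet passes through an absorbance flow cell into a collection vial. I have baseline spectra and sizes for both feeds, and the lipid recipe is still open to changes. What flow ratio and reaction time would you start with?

The standard move is to tune mixing speed and residence time, but neither removes the obstacle in these feeds. DPSH's phosphate gives your liposomes the same negative sign as the gold. However thoroughly the streams blend, poorly screened repulsion keeps the particles from reaching the thiols.

Change the liposome feed first. Include cationic DOTAP, aiming for 65:25:10 DOPC:DOTAP:DPSH by mass, and load the syringe only after measuring a clearly positive zeta potential.

Run 3 mg/mL lipid against roughly 1 mM gold atoms at a flow ratio of 1:2.2. Let the collected material stir at room temperature for two hours. These are batch conditions that may need adjusting on a chip, so sample over time, watch for channel deposits, and reduce the loading if aggregates form.

Subtract the liposome absorbance and look for a plasmon red shift of around 10 nm. Confirm offline that the zeta potential has dropped and the Z-average has gained a few tens of nanometers without additional peaks. Run a DPSH-free feed too, because electrostatic attachment can produce these signs.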